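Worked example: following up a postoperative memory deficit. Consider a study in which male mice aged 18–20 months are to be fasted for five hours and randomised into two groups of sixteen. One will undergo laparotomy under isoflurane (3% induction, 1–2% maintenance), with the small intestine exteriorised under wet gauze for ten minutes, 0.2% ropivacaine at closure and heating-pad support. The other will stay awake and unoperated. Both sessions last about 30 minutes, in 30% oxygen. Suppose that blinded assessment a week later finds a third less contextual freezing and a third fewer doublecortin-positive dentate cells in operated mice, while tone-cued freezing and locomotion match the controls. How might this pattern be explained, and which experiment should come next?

Let's follow an operated mouse. Isoflurane slows his breathing, so we might wonder whether his brain runs short of oxygen. Lasting injury would need substantial hypoxaemia, which is unlikely during half an hour of warmed, moderate anaesthesia in 30% oxygen. That mild enrichment, shared by controls, is also too little to be toxic.

His intestine is handled, and he wakes with the wound numbed. Over hours to days, inflammatory signals reach his aged, easily activated microglia, which can impair hippocampal plasticity and the production and survival of young neurons. A week later the anaesthetic is long gone, but the doublecortin population still reflects those days. He moves normally and freezes to the tone, so sickness or an inability to express fear explains little.

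We therefore most likely have a selective hippocampal memory deficit caused by surgery plus anaesthesia, with reduced neurogenesis as either a contributor or a parallel effect. Next we should test that link by preserving newborn neurons, for example through inducible Bax deletion in progenitors, in operated and control mice. An isoflurane-only arm would size the anaesthetic's share. If restoring the cells selectively closes the contextual freezing gap, they probably contribute. If the gap remains, we should look to mature hippocampal circuits.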